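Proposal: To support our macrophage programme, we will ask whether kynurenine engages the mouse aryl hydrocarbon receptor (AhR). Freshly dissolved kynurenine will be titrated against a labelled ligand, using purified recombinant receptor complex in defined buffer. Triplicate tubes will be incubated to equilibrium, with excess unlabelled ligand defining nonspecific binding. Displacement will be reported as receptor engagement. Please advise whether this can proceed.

Review: Assigning a metabolite's effect to its best-known receptor can go wrong, since enzymes may turn the compound into a different messenger during incubation. In macrophages, the CD206 rise after nine or ten days of kynurenine is probably caused by the quinolinate they produce, with NMDA receptors, Foxo1 and PPARγ as the proposed pathway. There, one must block conversion and see whether quinolinate still works before naming a receptor.

That confusion requires the converting enzymes, and these tubes contain only purified receptor complex, ligands and buffer. Nothing present can carry kynurenine along that pathway, and the claim extends no further than binding. An enzyme inhibitor would have nothing to inhibit. I recommend running the titration as proposed and fitting the competition curve in the usual way.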